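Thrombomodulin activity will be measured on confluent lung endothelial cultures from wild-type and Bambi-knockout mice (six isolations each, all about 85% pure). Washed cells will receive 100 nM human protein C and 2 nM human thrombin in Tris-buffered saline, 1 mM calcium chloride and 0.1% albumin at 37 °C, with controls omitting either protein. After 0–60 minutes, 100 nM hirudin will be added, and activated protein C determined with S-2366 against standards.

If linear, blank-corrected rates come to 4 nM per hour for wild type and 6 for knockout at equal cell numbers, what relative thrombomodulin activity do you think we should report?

The first thing to check is whether the rates are proportional to cofactor activity. Only 4–6% of the protein C is consumed in an hour, and the linear time courses argue against appreciable depletion or loss of activity. Thrombin can cleave S-2366, but a fiftyfold excess of hirudin suppresses that while sparing activated protein C, and your omission controls cover residual background. Free thrombin activates protein C very poorly in 1 mM calcium, so essentially all the corrected signal should depend on thrombomodulin.

Culture purity is unlikely to explain the difference. Even 80% versus 90% endothelial cells would give only about a 1.13-fold effect, and your preparations are similarly pure.

The endothelial protein C receptor also influences the rate by presenting substrate to the thrombin–thrombomodulin complex. It would need to rise by roughly 50% or more to explain the whole result, and nothing given points to such a change. Its contribution is a normal part of an intact-cell activity assay, although you would need surface staining or receptor blockade before claiming that the knockout has more thrombomodulin molecules.

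I would report knockout activity as 1.5 times wild type (150%, or a 50% increase), describing it as cell-surface thrombomodulin activity measured by thrombin-dependent protein C activation, with rates of 6 versus 4 nM per hour at equal cell numbers.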